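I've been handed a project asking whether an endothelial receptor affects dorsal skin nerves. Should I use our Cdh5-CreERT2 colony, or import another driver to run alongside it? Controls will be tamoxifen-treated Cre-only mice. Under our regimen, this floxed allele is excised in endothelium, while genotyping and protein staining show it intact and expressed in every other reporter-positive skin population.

Toxicity from tamoxifen or Cre is the usual objection, but the controls receive both. What makes me pause is letting one promoter define a cell type, since unexamined populations may share it and contribute effects that I would misattribute. Skin perineurium does express VE-cadherin and recombine with this driver, and receptor loss in that nerve sheath can alter branching. That normally calls for a second driver.

But the sheath would have to lose my receptor. Floxed alleles differ in how readily they recombine, and ours demonstrably survives in the non-endothelial cells, even where the reporter switches on. The deletion already separates the candidates. I'll use the existing colony, keep the regimen, and interpret a nerve phenotype as a consequence of endothelial loss.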